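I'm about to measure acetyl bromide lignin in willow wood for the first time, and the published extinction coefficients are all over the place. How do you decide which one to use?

For willow I'd use 18.2 L per g per cm at 280 nm, a widely used value for poplar, its close relative. The rule is to pick a coefficient from similar material and follow the protocol it came with, because much of the spread reflects differences in reference lignins and digestion conditions.

If you're comparing your own samples, the choice scales every result equally and leaves rankings unchanged. To compare with a particular study, use its coefficient and method. If absolute content matters, run Klason plus acid-soluble lignin on five or six samples spanning your range and calibrate against those. Commercial kraft lignin is a poor standard because pulping alters it.

For a first run, digest about 5 mg of dry, finely milled, extractive-free wood in 1 mL of fresh 25% acetyl bromide in glacial acetic acid for two hours at 50°C, in a fume hood. Debark and extract thoroughly, since willow phenolics also absorb at 280 nm. Avoid hotter digestions and perchloric acid, which increase interference from degraded xylan.

Include a reagent blank and the same reference wood in every batch. Read in quartz or a UV-transparent plate, correcting for the actual path length, and report the coefficient so that others can convert your numbers.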